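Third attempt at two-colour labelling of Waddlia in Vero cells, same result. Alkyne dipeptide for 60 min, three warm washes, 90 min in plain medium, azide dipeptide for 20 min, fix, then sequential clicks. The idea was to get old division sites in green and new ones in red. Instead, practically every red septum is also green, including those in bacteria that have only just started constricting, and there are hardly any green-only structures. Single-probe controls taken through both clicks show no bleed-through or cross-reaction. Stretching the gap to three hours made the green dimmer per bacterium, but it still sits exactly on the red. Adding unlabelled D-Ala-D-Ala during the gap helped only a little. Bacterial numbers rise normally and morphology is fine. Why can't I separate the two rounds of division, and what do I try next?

Most likely your first pulse never really ends. Chlamydia-like bacteria remove much of their septal peptidoglycan as they divide, so old sites vanish while retained probe keeps labelling new ones. The green in new septa has three plausible sources:

1. Label stays within the bacteria, as free probe, precursors or reused wall material. This best fits the weak competition and the dimming with growth. Cutting the first pulse to 10 to 15 minutes at a quarter of the concentration may help.
2. Rings were labelled before visibly constricting, so both pulses caught one division. Extend the gap beyond your measured doubling time.
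3. Vero cells slowly release stored probe. Change the medium every 20 to 30 minutes, with tenfold excess D-Ala-D-Ala.

First confirm that a reversible MreB inhibitor (125 µM MP265 or 75 µM A22) blocks labelling in Waddlia. Then pulse, wash and chase with it, fixing at 0, 15, 30 and 60 minutes alongside vehicle controls. Wash it out of spare wells and fix after another 30 and 60 probe-free minutes. Green that vanishes and then returns indicates rapid turnover fed by retained label.

Otherwise, use the short alkyne pulse alone, with and without the extra changes, fixing at zero, a half, one and two doublings. Counterstain the bacteria and count green septa per inclusion. Rising numbers mean label is reaching new sites, and if medium changes prevent that, the host is the reservoir. Steady or falling numbers, with unlabelled septa appearing, mean a longer gap should work.

If green vanishes under the block or still follows every septum, stop trying to separate rounds by colour. Use single short pulses in parallel wells to locate synthesis, and bacterial counts to follow divisions.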